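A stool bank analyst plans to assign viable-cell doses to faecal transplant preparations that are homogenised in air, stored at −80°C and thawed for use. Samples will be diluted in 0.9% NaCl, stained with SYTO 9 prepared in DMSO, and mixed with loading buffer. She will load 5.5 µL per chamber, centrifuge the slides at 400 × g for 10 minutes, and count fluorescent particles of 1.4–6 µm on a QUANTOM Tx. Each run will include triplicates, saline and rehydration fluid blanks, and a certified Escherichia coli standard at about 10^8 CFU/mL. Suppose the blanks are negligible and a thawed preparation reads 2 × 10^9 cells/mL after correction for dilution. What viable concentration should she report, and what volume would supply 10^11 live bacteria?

SYTO 9 enters both intact and damaged bacteria, so dead cells that retain DNA are counted too. That matters here because homogenising in air kills many gut anaerobes and freezing and thawing kills more, potentially leaving most cells dead. Clean blanks and a largely live E. coli standard cannot reveal this bias.

Dividing 10^11 by 2 × 10^9 gives 50 mL, but that supplies 10^11 total counted cells and possibly several-fold fewer live ones. Dosing requires a validated viability stain on the thawed material, ideally supported by anaerobic culture.

She should report 2 × 10^9 total cells/mL. Neither the viable concentration nor the volume supplying 10^11 live bacteria can be determined from this reading.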